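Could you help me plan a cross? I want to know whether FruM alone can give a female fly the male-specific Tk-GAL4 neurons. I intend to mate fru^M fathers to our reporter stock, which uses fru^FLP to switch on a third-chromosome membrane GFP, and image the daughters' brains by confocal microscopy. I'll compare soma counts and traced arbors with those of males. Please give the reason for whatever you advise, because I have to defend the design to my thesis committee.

Make your test females fru^M/fru^4-40. With that deficiency opposite fru^M, females match males in the number of these cells, about five to six per hemibrain, and in the volumes of their main projections. With a wild-type allele opposite, the labeled set is incomplete, so a simple reporter cross underestimates FruM.

1. Replace fru^FLP with Otd-nls:FLPo, which lies outside the locus. The knock-in counts as a fru allele and behaves as a hypomorph, although the evidence comes only from counts of these neurons in males. It cannot stand in for either wild type or a null.
2. Recombine your third-chromosome GFP with fru^4-40, build that chromosome into the reporter stock, and cross in fru^M.
3. Collect fru^M/fru^4-40 females. From parallel crosses, collect fru^M/+ females and females without fru^M, keeping each group separate.
4. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves.
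5. Give every group the same labeling tools. Tk-GAL4 is X-linked, and two copies in females against one in males works.
6. Identify the cells by position and projections, and count them per hemibrain. Register your tracings to a standard brain and compare projection volumes.

Tell your committee that the reason for this design is empirical. The difference between the female genotypes is established for these neurons, but its cause is unknown. The number of FruM-producing copies doesn't predict it, since both have one, as do +/fru^4-40 males with normal neurons. It is also unsettled whether the missing cells are absent or too faint to count. For any other neurons, you would need to compare both female genotypes with males afresh.

For these cells, rebuild the stock and rest your sufficiency claim on the fru^M/fru^4-40 females.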